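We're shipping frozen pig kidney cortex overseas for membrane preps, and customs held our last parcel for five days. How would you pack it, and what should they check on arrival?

I'd pack it on enough dry ice for ten days and use a specialist courier that will replenish it during customs holds. Allow roughly 20 to 25 kg in a thick-walled foam shipper, checking against the box's rated hold time. For irreplaceable tissue, a liquid nitrogen dry shipper rated for two weeks or more is safer, provided it stays upright.

Snap-freeze the cortex in prep-sized portions, double-bag with absorbent, and bury it centrally beside a logger probe rated for the temperature. Dry ice packages must vent and carry UN1845, Class 9 and net weight markings. Have the recipient's broker approve the import permit and animal health paperwork beforehand, since swine disease controls can hold up pig tissue. Ship on a Monday, ideally as two separate consignments, and keep some tissue back.

On arrival, they should photograph the remaining dry ice, move the tissue straight to −80°C and read the logger. Hard, separate pieces that stayed below about −60°C are fine. Fused pieces or frozen pools of bloody fluid suggest thawing, and I wouldn't use those for transport work.

If in doubt, including about the last parcel, they should prep one portion and compare yield, alkaline phosphatase enrichment and sodium-dependent glucose overshoot with a good batch. The overshoot matters most, because marker enzymes can survive damage that leaves vesicles leaky.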